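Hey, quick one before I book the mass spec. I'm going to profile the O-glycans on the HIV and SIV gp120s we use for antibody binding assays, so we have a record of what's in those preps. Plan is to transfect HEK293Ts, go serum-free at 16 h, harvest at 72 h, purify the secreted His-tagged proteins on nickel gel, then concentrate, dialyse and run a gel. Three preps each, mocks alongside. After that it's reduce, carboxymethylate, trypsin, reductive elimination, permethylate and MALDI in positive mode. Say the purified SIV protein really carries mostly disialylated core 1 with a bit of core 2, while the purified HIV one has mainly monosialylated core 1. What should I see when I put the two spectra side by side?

As sodium adducts, SIV should show a dominant peak near m/z 1256.6 (disialylated core 1), with small core 2 peaks around 983.5, 1344.7 or 1705.9, depending on sialylation. HIV should peak near 895.5, one sialic acid (361 Da) lighter. Permethylation stabilizes the sialic acids, and the mocks should show little at those masses.

Could the His tag or nickel step favour certain glycoforms? That might matter if you were describing gp120 on virions, but you're recording what's in these tagged, purified preps, so any such effect is already part of your assay material. Go ahead and book it, expecting mainly 1256.6 for SIV and 895.5 for HIV.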